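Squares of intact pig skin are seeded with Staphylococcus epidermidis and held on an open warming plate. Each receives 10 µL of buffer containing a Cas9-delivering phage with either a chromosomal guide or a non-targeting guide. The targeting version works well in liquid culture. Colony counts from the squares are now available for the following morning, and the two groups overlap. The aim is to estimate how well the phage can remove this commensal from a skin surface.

These counts arise from a sequence of events: phage injects DNA, the cell makes Cas9 and guide, and survivors form colonies. Killing takes hours and probably requires hydrated cells, so moist time should at least match broth killing time. A droplet lasts roughly 15 minutes, and extra particles cannot lengthen that.

Therefore, mix each 10 µL dose into about 40 µL of antimicrobial-free hydrogel and keep it wet. Then killing = mean log₁₀(non-targeting count) − mean log₁₀(targeting count), both in gel. This is unproven for S. epidermidis, so retain buffer groups for comparison.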